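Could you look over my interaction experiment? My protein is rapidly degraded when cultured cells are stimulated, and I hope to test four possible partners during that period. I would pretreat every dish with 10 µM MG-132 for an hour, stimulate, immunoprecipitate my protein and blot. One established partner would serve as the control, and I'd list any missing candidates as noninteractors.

Partners of one protein can respond oppositely to MG-132. In sterol-treated SV-589 fibroblasts, it preserves HMG CoA reductase and increases Insig-1 co-precipitation but decreases UBIAD1 co-precipitation. How widely this extends is unsettled, so your control cannot vouch for your candidates.

Add equally seeded, stimulated dishes without inhibitor. Collect everything together, allowing binding but beating complete degradation. Probe inputs and precipitates for your protein and each candidate, then compare unnormalized candidate bands above IgG background. Retain MG-132 where recovery holds or improves. Where it reproducibly drops, remove it and repeat your negatives.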